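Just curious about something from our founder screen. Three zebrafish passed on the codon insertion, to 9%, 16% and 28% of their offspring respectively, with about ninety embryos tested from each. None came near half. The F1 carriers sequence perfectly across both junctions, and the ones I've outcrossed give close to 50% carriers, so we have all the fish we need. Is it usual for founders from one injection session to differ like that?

Yes, that is entirely usual. Founders are mosaic because editing happens as the embryo divides, and only a few early cells give rise to the germline. Small differences in dose, timing and repair therefore leave each fish with a different share of edited gametes, usually well below half. With ninety embryos each, your estimates also carry roughly six to nine percentage points of uncertainty either way, so the 9% and 28% fish probably do differ, while the middle one could resemble either.

Your F1 carriers have the insertion on one chromosome in every cell, which is why they transmit it to half their offspring. With clean junctions and three independent founders, you have a good result and can carry on with the lines.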